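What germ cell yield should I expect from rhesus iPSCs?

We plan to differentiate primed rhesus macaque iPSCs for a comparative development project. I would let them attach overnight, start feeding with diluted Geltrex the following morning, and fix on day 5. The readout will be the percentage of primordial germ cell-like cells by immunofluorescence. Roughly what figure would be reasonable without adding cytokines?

Letting cells settle overnight before adding matrix is what most of us would do, but it could leave you with nothing to count. In primed human pluripotent cells, a next-day overlay gives mostly epiblast-like cysts or amniotic tissue on day 5, without germ cell-like cells. Human cultures overlaid 2 hours after seeding contain a few percent by day 3, alongside amnion-like cells, with no BMP4 added. The hour of addition probably matters, although those outcomes also differ in scoring day and in whether the overlay coincides with ROCK inhibitor.

For rhesus cells, treat the human pattern as a risk to check, and get your own figure this way:

1. Make one cell suspension and allocate early and late wells, with enough of each to fix on two days.
2. Plate at 30,000 cells/cm² on a 1% Geltrex coat. The human recipe uses mTeSR with 10 µM of the ROCK inhibitor Y-27632.
3. Two hours later, switch the early wells to medium with 4% (v/v) Geltrex, still containing Y-27632.
4. At 24 hours from plating, switch every well to 4% Geltrex medium without the inhibitor, and replace it daily.
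5. Fix both groups on days 3 and 5. Stain for TFAP2C, NANOG and SOX17 with antibodies that recognise the macaque proteins, and add a nuclear stain.
6. Divide the number of cells positive for all three by the total cell count. Cyst shape won't give you this answer.

If the early wells are clearly ahead on both days, that schedule as a whole is better for your line. If the late wells catch up, waiting merely delays induction. If neither produces any, examine the line, the matrix and the staining.

Copy the early recipe intact for your first plate, keep your overnight version beside it, and adopt whichever the counts favour.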